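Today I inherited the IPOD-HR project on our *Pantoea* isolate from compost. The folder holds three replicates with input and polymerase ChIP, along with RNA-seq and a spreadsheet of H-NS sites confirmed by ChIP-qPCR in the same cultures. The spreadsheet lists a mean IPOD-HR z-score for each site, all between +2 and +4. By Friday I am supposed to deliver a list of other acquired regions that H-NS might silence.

My first question is which way H-NS-bound DNA moves in this preparation. Bound DNA is not always enriched at the interphase. Rok regions in *Bacillus subtilis* and many H-NS regions in *Vibrio cholerae* come out negative, and in such data I would have to call troughs and confirm them before polymerase subtraction.

The spreadsheet answers that question. These sites were confirmed independently, in these very cultures, and every one scores well above zero. The standard positive caller is the right tool for finding more like them.

I will smooth at 256 bp and 512 bp and take the 90th percentile of the 256 bp track as my cutoff. Any stretch of at least 1,024 bp whose median on the 512 bp track beats it becomes a seed. I will extend seeds while the median holds, halting at zero crossings. Then I will keep the reproducible, weakly transcribed domains with good unique input coverage and annotate their AT content and mobile elements. Friday's list will describe the new regions as candidates awaiting a binding test.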